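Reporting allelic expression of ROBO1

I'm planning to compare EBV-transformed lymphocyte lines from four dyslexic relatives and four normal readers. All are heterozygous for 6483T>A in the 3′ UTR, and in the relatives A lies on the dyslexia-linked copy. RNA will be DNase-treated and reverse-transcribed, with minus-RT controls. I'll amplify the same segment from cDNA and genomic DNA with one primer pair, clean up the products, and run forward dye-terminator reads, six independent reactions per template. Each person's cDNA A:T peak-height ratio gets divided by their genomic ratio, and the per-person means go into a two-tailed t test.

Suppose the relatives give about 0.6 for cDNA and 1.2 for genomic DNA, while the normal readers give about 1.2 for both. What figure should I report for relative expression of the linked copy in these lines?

Peak heights are not direct molecule counts, because dye terminators are incorporated with efficiencies that depend on the base and its neighbours. Could this SNP simply amplify or read unevenly and mimic an imbalance? Your genomic DNA measures that bias. A heterozygote carries the alleles 1:1, so a ratio of 1.2 means the assay favours A by about 20%. The cDNA gives the same amplicon with the same primers and chemistry, so that factor cancels on division.

To mislead you, the marker would have to behave differently in cDNA alone. But the normal readers carry the same SNP, and their normalised ratio is 1.2/1.2 = 1.0, so the marker does not explain the drop.

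For the relatives, the calculation is 0.6/1.2 = 0.5. Take the confidence interval and t test from the four per-person means in each group, as planned. **Report that the linked copy is expressed at about 0.5 times the level of the other copy in the relatives' lines, against an allelic ratio of 1.0 in normal readers.**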